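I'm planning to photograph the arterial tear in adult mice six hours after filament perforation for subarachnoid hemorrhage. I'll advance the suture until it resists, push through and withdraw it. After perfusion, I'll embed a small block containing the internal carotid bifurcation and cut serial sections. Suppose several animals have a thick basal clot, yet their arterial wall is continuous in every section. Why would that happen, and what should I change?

The tear may be outside your block. The filament can pierce the proximal intracranial internal carotid, short of the bifurcation, or the proximal anterior cerebral artery, and resistance doesn't tell you where it is. Proximal injury occurs in live mice, though how often isn't established. The reason is unsettled: the filament may miss a bend, or its own properties and path may matter more.

Wider collection covers the known sites, although intact recovery is unproven. Start by keeping the artery from the carotid canal onward, with a middle cerebral stump and the proximal anterior cerebral artery, and section from the proximal end.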